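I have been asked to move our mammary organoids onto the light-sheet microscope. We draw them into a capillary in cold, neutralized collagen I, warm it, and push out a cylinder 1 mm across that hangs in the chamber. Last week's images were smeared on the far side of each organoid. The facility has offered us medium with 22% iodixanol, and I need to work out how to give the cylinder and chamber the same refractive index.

If I put iodixanol in the capillary mix, I should expect to extrude liquid. It reversibly inhibits collagen fibril assembly, and just 3% can prevent setting. I will therefore warm the collagen without it at 37°C for 30–60 minutes, then extrude the firm cylinder into isotonic iodixanol medium. I will allow about an hour with two or three changes, and fill the chamber with that medium too. Whether soaking weakens existing fibrils is unknown, so I will first hang an empty cylinder for a whole session. Premixing would require a covalently crosslinked matrix.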